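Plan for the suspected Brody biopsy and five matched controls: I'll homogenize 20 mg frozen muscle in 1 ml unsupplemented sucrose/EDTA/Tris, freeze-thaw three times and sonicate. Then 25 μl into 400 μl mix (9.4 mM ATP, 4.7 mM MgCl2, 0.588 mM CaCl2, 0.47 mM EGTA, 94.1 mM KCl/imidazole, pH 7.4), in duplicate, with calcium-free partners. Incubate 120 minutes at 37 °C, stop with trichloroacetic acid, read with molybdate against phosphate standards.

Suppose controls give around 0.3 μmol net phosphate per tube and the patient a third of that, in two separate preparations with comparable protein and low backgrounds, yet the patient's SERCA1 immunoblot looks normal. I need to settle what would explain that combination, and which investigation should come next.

Let's first see whether anything runs out. Each tube gets about 0.5 mg muscle and 3.8 μmol ATP, so with low backgrounds our controls use roughly 8%. That leaves about 8 mM ATP against 0.7 mM each of ADP and phosphate. Modest product inhibition would slow controls more, narrowing the gap, while shared enzyme decay would preserve the ratio. For decay alone to explain it, the patient's enzyme would need a half-life near 30 minutes while controls stayed active, an unlikely handling accident twice over.

Could calcium uptake stall the pump? We have about 235 nmol calcium, buffered by EGTA and ATP to several micromolar free, against vesicle storage of perhaps a few nanomoles. Freeze-thawing and sonication should also leave membranes leaky, limiting inhibition from accumulated calcium.

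Then we ask whose ATPase we are measuring. Our rate is roughly 5 μmol per minute per gram, plausible for SERCA, but calcium-activated actomyosin could contribute appreciably. An equal contribution in everyone would make the true SERCA deficit deeper. To create a two-thirds loss, we would need a major difference in myosin or fibre composition, which is unlikely with matched muscle and normal SERCA1 abundance. A thapsigargin pair would establish the SERCA share.

So our likeliest explanation is SERCA1 that is present in normal amounts but works poorly, which is compatible with Brody disease. A missense change or small in-frame deletion can impair calcium binding or catalysis while preserving the band on a blot, and residual activity can include SERCA2 from slow fibres. We should next sequence ATP2A1, looking for biallelic variants and confirming phase in the parents. If that is negative, we check copy number and muscle RNA for missed lesions before considering Brody syndrome without an ATP2A1 defect.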